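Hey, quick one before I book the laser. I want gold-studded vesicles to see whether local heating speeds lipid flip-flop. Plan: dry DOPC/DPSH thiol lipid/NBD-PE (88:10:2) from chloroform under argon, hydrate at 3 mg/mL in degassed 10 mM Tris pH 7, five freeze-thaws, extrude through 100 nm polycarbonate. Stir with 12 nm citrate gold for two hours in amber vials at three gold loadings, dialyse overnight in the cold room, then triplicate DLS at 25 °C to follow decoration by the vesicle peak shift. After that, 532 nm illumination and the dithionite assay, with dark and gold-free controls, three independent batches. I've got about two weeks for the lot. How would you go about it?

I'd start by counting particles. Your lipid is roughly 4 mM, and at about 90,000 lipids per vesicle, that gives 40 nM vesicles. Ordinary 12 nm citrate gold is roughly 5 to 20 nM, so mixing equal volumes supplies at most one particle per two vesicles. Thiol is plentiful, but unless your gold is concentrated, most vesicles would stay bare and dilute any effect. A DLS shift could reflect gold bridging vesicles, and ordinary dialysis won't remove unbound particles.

That count also assumes that every particle sticks. A gold-sulfur bond needs contact, so can the gold actually reach the thiols? Citrate makes the particles negative. DOPC is neutral overall, but DPSH has an anionic phosphate with no positive group to balance it, and NBD-PE is anionic too. About one lipid in eight therefore repels the gold. In 10 mM Tris that repulsion extends over a few nanometres, much further than the short thiol headgroup reaches. Most of the gold is likely to stay free at all three loadings, and you would be illuminating bare vesicles in a gold suspension. Salt would screen the charge, but it risks aggregating the colloid, so it is better to change the membrane.

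I'd reformulate with cationic DOTAP, using DOPC/DOTAP/DPSH/NBD-PE at about 63:25:10:2 by mass, including in the gold-free controls. Start with 100 µL of vesicles in 220 µL of roughly 20 nM colloid, about one particle per vesicle, stir for two hours, and work up to the highest loading that doesn't aggregate. Then judge attachment by more than the peak shift before booking the laser: the zeta potential should start positive and fall with gold, while the Z-average rises with no separate gold or aggregate peak.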